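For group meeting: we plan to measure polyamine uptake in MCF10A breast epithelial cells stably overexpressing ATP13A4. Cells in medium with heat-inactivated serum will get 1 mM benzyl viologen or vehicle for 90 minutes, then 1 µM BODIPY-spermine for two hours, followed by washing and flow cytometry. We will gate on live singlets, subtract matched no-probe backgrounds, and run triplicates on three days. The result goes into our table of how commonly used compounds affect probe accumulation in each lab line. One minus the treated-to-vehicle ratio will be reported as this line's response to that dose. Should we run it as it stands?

The reported number describes how one dose of benzyl viologen changes probe accumulation in one line. Endogenous transporters may contribute alongside ATP13A4, but the table does not assign the effect to that protein, so parental or catalytically inactive controls are unnecessary for this entry.

Serum amine oxidase can degrade spermine derivatives, and heat inactivation does not guarantee its removal. However, both arms receive the same serum for the same time, and 1 µM probe offers little substrate for generating toxic products. Any modest degradation belongs to the stated assay conditions.

Benzyl viologen itself is present in only one arm, so its other actions deserve more attention. It can undergo redox cycling, and 1 mM may stress cells. The exposure lasts only a few hours, though, and live gating excludes leaky cells that would take up or lose probe abnormally. If stress reduces accumulation in intact cells, that is still part of the response being tabulated. Any change in autofluorescence is handled by the matched no-probe backgrounds.

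Viologens can also quench fluorescence through electron transfer. For a dye with a lifetime of a few nanoseconds, collisional quenching at 1 mM would amount to only several percent, and washing removes the extracellular compound before measurement. A large artefact would require strong association with the probe or concentration beside it, which nothing here particularly suggests. Residual surface probe could slightly compress the response, but washing and two hours of uptake should keep that contribution small.

Triplicates on three days provide three independent estimates of the ratio, enough for a descriptive table. None of these concerns seems likely to overturn the intended reading, so the experiment can be run as it stands, with one minus the ratio reported as the fractional reduction in probe accumulation at that dose.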